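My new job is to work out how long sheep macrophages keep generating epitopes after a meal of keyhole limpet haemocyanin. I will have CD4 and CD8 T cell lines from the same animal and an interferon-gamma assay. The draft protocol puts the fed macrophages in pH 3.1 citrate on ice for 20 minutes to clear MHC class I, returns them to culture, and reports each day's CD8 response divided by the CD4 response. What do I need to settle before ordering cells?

Each reading will arise from whatever display survives the acid plus whatever the macrophages supply afterwards. My ratio assumes that class II survives intact. Yet in Epstein–Barr virus-transformed B cell lines, this exposure strips T cell-detectable epitopes from both classes, and the cells live to present again. If sheep macrophages do likewise, I would be dividing one recovery curve by another.

That result doesn't establish how my cells behave, so I'll start with a pilot, keeping antigen available during reculture. I'll compare mock treatment, a wash of one to three minutes and the full 20 minutes, using ice-cold 0.131 M citric acid with 0.066 M Na2HPO4 at pH 3.1. After neutralising with excess medium and washing, I'll test viability and both T cell responses immediately and two days later.

Death or failure to recover calls for milder conditions. Leftover recognition calls for adjusting the exposure and retesting. I'll adopt the mildest treatment after which cells survive and recognition falls to the level of unfed macrophages and then returns. In the real run, I'll withdraw antigen, strip, and compare each response with its own unstripped culture.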